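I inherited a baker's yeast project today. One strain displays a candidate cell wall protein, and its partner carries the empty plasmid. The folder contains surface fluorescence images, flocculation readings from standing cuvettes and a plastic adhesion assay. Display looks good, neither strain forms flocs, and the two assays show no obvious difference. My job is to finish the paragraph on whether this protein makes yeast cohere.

Most people would let the cuvettes stand longer, and I am tempted too. But I would still be relying on suspended cells to form clumps. If this protein holds only after close packing, I could miss it again. Sticking to plastic answers another question.

I need to make pellets and time their breakup. I'll dilute both strains to OD600 0.5 and spin 5 mL in identical 15 mL tubes for five minutes at 3,200 × g and 4 °C. Above all, I must resist resuspending them. The tubes go straight onto a room-temperature roller at 33 rpm, supernatant included. I'll read the upper liquid at 0, 30, 45, 60, 90 and 120 minutes, on three separate days.

For each curve, I'll multiply each interval by its mean OD and add the products. A lower total suggests cohesion, provided fully resuspended tubes have similar densities, although packing or tube adhesion could contribute.

The slim evidence behind this comes from bacteria, so I'll first find settings that release my control yeast gradually. For now, my paragraph will say that cohesion after forced contact is untested.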